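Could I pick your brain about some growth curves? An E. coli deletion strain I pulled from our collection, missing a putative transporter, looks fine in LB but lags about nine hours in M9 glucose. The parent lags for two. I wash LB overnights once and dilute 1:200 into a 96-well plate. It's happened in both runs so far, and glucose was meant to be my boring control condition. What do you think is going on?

My best bet is that the mutant struggles to make or take up something LB supplies. Iron or another trace metal is a good candidate, since standard M9 has none added, followed by an amino acid or vitamin. Alternatively, it may survive the overnight poorly, or the apparent lag may be a few suppressors taking over.

The quickest test is to dilute mutant that has grown in M9 into fresh M9 while still exponential. If it grows at the parent's rate, streak it out, take a few colonies through LB and repeat your original experiment. A returning lag means slow adaptation, which M9 precultures should fix. A permanently lost lag suggests suppressors, so go back to the freezer stock.

On the same plate, wash both strains three times, start at OD600 0.02, and separately add 10 µM fresh ferrous sulfate, trace elements, 0.1% casamino acids or 1 µg/mL thiamine. Whatever rescues points to the defect and can go into your control medium. Plate the inocula for counts too, although seven hours would require roughly a hundredfold fewer viable cells. If counts are low, use exponential precultures.

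Before crediting the transporter, confirm the deletion by PCR and complement it. If that fails, move the deletion into a fresh parent by P1 transduction, since collection strains can carry secondary mutations. Damage to a neighbouring gene or promoter would travel with the deletion, so map the construction primers onto the genome first, and build a narrower deletion if it reaches either.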